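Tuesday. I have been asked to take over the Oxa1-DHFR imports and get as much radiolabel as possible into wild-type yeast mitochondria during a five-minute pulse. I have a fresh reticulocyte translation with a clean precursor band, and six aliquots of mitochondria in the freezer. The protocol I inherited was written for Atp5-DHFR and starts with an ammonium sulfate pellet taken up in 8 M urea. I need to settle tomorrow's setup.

I will keep the precursor in its undiluted lysate and add it last to warm, energised mitochondria, mixing immediately. The inherited preparation suits Atp5, whose presequence is weak. Oxa1's strong presequence recruits lysate factors, including TOMM34, that keep it soluble and help deliver it. Precipitation and urea probably strip those away, so I could unfold DHFR and still import less. To check, I will run equal treated and untreated portions for five minutes and compare protease-protected mature bands, subtracting controls without membrane potential. Urea comes back only if it gives more.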